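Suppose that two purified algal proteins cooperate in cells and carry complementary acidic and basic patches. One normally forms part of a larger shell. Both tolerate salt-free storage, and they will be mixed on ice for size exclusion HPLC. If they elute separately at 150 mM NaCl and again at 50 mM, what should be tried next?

Both attempts expose a weak attachment to a procedure capable of removing it, and such losses easily pass for biology. Repeated protease harvests of heart tissue cultures, for instance, probably strip the dish's adhesive coating, making productive tissue seem spent. Here, screening by salt and dilution on the column could make real partners seem indifferent.

Even 50 mM may be tenfold too high. A functional charge-driven complex can survive 5 mM NaCl and mostly dissociate at 10 mM, though these limits come from a single pair. Test this one by dialysing and running in 20 mM HEPES, 5 mM NaCl, pH 7.2. Let unbound basic protein adsorb, and look for co-elution on gels against single-protein runs. Verify any complex without a column, using thermophoresis in that buffer with 0.05% Tween 20.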